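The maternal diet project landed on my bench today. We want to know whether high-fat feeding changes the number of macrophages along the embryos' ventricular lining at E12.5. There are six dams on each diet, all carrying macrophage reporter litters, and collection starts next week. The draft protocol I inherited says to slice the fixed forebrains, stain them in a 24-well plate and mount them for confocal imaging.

Above all, I must cover each slice with fresh agarose as soon as it is cut. These macrophages have no tissue around them, and bare slices in wells shed them patchily. No correction factor would fix that, and it could pass for a diet effect. Switching to cryosections on slides would dislodge them too.

So my order of work is to embed the fixed brain with its ventricles intact, vibratome it at about 500 µm, and drip agarose onto each slice with barely any rinsing or moving. I'll try 2–3% low-melting gel near 37°C. A coverslip goes on while it sets and comes off before I stain through it for CD206 and ZO-1.

I'll count attached cells per area in evenly stained confocal planes clear of the cuts, and log loose ones separately. Staging must be tight, since density falls sharply by E13.5.

Support for this technique is still modest, and diet might alter adhesion. In both groups, I'll check that reporter cells seen before staining are still in place afterward.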